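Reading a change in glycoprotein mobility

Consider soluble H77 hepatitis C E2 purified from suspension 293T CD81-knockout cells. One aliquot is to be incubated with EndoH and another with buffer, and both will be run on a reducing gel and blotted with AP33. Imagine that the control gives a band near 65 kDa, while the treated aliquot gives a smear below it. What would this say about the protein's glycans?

The smear indicates partial glycan removal, just as it appears to. EndoH cuts high-mannose and some hybrid glycans but leaves complex ones in place. Molecules carrying different numbers of sensitive glycans lose different amounts of mass, so the population spreads out below its starting position.

There is a digestion after which AP33 cannot be used to follow this protein. PNGase F-treated soluble H77 E2 gives no AP33 band on a reducing blot, even though the antibody is glycan-independent and the protein still stains in the gel. The only enzyme in the present experiment, however, is EndoH. It leaves the asparagine intact with one sugar attached, and AP33 detects the product. A faster smear is the expected pattern for E2 from this cell line, whereas E2 from 293-F cells hardly moves.

No replacement probe is needed. Compare the treated lane with the buffer control, record the range of apparent masses, and conclude that the preparation carries a mixture of EndoH-sensitive and EndoH-resistant glycans.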